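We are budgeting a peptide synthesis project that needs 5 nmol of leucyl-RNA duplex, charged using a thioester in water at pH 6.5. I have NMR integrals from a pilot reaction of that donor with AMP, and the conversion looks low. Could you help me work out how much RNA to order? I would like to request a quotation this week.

Most people would divide 5 nmol by the AMP yield, and probably overorder. Phosphate monoesters depress charging, likely by raising the diol's pKa, whereas RNA's diester behaves much like a nucleoside.

Rerun the pilot for a day with 20 mM unprotected adenosine, whose 5′-OH scarcely reacts, and 200 mM donor in 0.5 M MES, pH 6.5. Let f be the fraction of H1′ signal in 2′-, 3′- and bis-esters. Budget 5/f nmol, plus handling losses. Other groups' results are mixed, so verify f on a little duplex before ordering in bulk.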